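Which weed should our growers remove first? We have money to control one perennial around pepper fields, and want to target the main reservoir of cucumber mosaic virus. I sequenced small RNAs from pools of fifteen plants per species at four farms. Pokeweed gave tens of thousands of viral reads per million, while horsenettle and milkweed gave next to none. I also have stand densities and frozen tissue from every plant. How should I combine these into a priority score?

Measure prevalence by RT-PCR before ranking anything, and include the horsenettle and milkweed. Their libraries could look like that even if most plants were infected. Read yield reflects each host's silencing activity along with its virus content, so one fifteenth of the pokeweed signal is no guide to what another infected plant would produce. A score built on reads could leave the commonest carrier standing.

Extract the plants separately and save some of each extract. Test all twelve species-by-farm pools using primers that match your assembled virus, alongside positive and negative controls. Confirm products by sequencing, and go back to the tissue for any surprising positive. For each pool that is RT-PCR positive, test all fifteen members and calculate the fraction positive, with a binomial interval.

Multiply that fraction by stand density to estimate infected plants per unit area. This is a reasonable starting score, although importance as a source also depends on aphid transmission. Miss rates are poorly known for these weeds, so pokeweed may still come first once you have checked.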